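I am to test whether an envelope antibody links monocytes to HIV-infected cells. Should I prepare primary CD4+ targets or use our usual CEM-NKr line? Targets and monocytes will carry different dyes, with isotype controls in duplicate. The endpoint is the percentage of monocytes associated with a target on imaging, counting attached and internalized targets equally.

Pairing an eater with a target larger than itself makes me pause. Recognition can proceed normally while enclosure fails, which ruins a measurement that depends on getting the target inside. Monocytes can show no measurable phagocytosis of infected CEM-NKr cells, probably because of size, whereas smaller primary T cells work. Reports conflict, so anyone measuring ingestion should default to primary cells and check the line against them.

My endpoint, though, gives the same score to a target held outside as to one swallowed. Engulfment may well stall in these wells, but the pair still counts, so the answer about linking stands.

I will use CEM-NKr as usual and skip the primary cultures. I will count associated monocytes, subtract the isotype value, and report the result as antibody-dependent association.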